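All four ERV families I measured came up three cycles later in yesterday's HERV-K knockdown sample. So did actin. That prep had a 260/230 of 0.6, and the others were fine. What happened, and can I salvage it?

Your best bet is a problem with that prep, most likely guanidine or phenol carryover inhibiting reverse transcription. Three cycles is about eightfold, and since actin moved too, the shift is not evidence of knockdown. Phenol can also inflate A260, so you may have loaded less RNA than you thought. Degradation is a less likely third possibility.

To distinguish these, measure the RNA by Qubit and run actin on neat and 1:10 cDNA alongside a good sample. Expect a gap of about 3.3 cycles. A smaller gap means PCR inhibition, while a normal gap leaves RT inhibition, low input or degradation. A gel or TapeStation will reveal the last.

You can probably salvage it. Use a cleanup column with an extra wash and a dry spin, or precipitate with 0.1 volume of 3 M sodium acetate, 2.5 to 3 volumes of ethanol and glycogen, then wash twice with 75% ethanol. Requantify and remake cDNA alongside the controls with equal input. Include DNase treatment and no-RT controls, because ERV primers readily amplify genomic DNA.

If actin returns to within about a cycle of the others, use the sample. Otherwise, extract again. HERV-K currently shows no knockdown relative to actin, so if that persists after cleanup, check delivery and whether your primers detect the targeted copies.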